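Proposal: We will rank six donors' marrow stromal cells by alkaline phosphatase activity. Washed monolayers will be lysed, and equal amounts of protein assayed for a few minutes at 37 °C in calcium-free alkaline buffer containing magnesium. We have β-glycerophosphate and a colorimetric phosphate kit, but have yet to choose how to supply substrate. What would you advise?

Review: The obvious choice is a large excess, and excess can backfire by favouring competing effects. Too much lysine hydrochloride slows its colour-forming reaction with glutaraldehyde, probably through added salt. Likewise, in living stromal cultures, 10 mM β-glycerophosphate can release uneven, excessive phosphate that shifts markers and spoils mineral. Reports are mixed, so culture work warrants a check against 3 mM sodium phosphate, with calcium-to-phosphate ratios.

That trouble requires responsive cells or calcium to precipitate, and time. Your brief lysate assay is a textbook initial-rate measurement, in which donor-dependent release is the very signal you want. Use the conventional excess, around 10 mM β-glycerophosphate, with the usual blanks and phosphate standards. Read within the linear range, and rank donors by phosphate released per minute per milligram of protein.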